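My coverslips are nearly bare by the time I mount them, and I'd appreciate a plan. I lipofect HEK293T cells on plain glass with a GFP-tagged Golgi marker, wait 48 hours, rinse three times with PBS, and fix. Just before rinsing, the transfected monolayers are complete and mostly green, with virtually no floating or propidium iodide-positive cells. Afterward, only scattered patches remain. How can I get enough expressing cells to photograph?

Bare patches like these arise when weakly attached cells peel off during liquid changes. HEK293T cells grip plain glass poorly, especially in cold buffer lacking calcium and magnesium.

Lipofection can also empty a coverslip by triggering apoptosis. In that case, dying cells accumulate and the layer thins during incubation, and pretreatment with a pan-caspase inhibitor can help. Your monolayers are intact and alive right up to the rinse, so an inhibitor has no role here. The ordinary adhesion fixes apply.

1. Cover the glass with 0.1 mg/mL poly-D-lysine for an hour, rinse thoroughly with sterile water, and let it dry.
2. Seed somewhat fewer cells, since confluent layers tend to lift as sheets, and transfect as before.
3. Rinse just once with warm PBS containing calcium and magnesium, pipetting slowly against the wall.
4. Fix in 4% formaldehyde for 15 minutes, and remove liquids by hand.

Photograph a coverslip before rinsing and after fixation to confirm that the cells now stay put.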